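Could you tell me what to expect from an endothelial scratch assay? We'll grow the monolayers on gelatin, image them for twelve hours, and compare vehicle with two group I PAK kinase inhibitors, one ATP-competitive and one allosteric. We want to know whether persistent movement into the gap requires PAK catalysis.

Both treatments leave the target protein in place. An enzyme that can bind but cannot work may linger on its partners and overstimulate them, whichever drug stopped it.

In fibroblasts, inhibited PAK appears to do this, driving excess PI3K signalling that may drown out directional cues. Your cells might therefore wander under both drugs, and you would credit catalysis with a role it may not have. For endothelium that is only a suspicion, and reports from different labs conflict.

Agreement between the inhibitors cannot exclude a shared, on-target gain of function. First compare each with vehicle for phospho-AKT over total AKT, cortactin rings and spreading. Even if phospho-AKT falls, as in some cancer lines, run vehicle, PAK inhibitor, 10 µM LY294002 to block PI3K, and both, dosing an hour before imaging. Co-inhibition can restore gradient-induced persistence in fibroblasts. Provided your cells move persistently in LY294002 alone and PAK stays inhibited, read rescue as showing that they can manage without its catalysis when PI3K is blocked.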